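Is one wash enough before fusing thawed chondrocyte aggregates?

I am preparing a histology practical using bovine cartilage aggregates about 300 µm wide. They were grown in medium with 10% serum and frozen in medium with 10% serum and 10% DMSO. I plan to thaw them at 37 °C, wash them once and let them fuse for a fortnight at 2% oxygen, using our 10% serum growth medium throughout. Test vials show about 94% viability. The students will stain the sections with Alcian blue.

Diluting straight into culture medium is standard, and its flaw appears when that medium is serum-free. Protein then drops along with DMSO, which can kill surface cells and leave persistent, weakly stained seams despite high viability. In that situation you would wash out DMSO at high protein and taper the protein afterwards.

Your freezing, washing and fusion media all contain 10% serum, so the suspected trigger, an abrupt fall in protein, is absent. Go ahead with your single warm wash, resuspend in growth medium and fuse the aggregates as you intended.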